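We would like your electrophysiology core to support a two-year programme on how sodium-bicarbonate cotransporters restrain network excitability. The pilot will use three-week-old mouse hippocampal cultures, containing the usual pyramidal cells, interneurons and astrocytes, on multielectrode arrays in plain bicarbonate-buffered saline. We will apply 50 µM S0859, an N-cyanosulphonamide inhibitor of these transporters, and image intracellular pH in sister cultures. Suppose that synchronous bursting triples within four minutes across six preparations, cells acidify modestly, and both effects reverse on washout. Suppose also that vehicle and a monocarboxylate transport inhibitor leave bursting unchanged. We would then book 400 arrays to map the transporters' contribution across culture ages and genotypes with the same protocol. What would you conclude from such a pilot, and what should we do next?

A reversible tripling across six preparations would convince me that S0859 increases bursting. Whether it does so through bicarbonate transporters is what 400 arrays would depend on. Vehicle covers solvent and handling, and washout argues against cell damage. I know S0859 also inhibits monocarboxylate transporters, but the separate inhibitor makes that explanation unlikely.

The acidification suggests that the drug reaches its intended target, though extra firing itself acidifies neurons. Its direction also gives me pause, because modest intracellular acidification usually dampens excitability. A transporter mechanism remains possible, through altered astrocytic control of extracellular pH, for example. Still, a fast, reversible surge of synchronous bursts in a culture containing interneurons is just what I would expect from partial blockade of GABA-A receptors.

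Is that chemically plausible? From my knowledge of the compound, it has a bulky aromatic body and an acidic cyanosulphonamide group, making it a lipophilic anion at physiological pH. Several such anions, and several anion transport inhibitors, interfere with GABA-A receptors. I don't know that S0859 does, but 50 µM leaves ample room, and none of the controls would detect it. Plain saline also offers no albumin to lower the free concentration. Since inhibition matures with culture age and can vary with genotype, this side effect could generate a convincing map of the wrong thing.

Repeating the arrays without bicarbonate would be ambiguous, because that changes buffering and baseline activity. Testing on top of a GABA-A blocker could run into a bursting ceiling. The cleaner experiment is to apply GABA to outside-out patches from these neurons, with fixed chloride and strongly buffered, bicarbonate-free solutions, before, during and after 50 µM S0859. A reversible loss of current there could hardly be blamed on bicarbonate transport.

For now I would conclude only that the compound excites these networks, and I consider direct disinhibition a serious possibility. I would hold the booking and spend a week or two on those patches. If the current falls, the programme needs genetic transporter knockdown as its tool. If it is spared, I would release the first batch of arrays.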